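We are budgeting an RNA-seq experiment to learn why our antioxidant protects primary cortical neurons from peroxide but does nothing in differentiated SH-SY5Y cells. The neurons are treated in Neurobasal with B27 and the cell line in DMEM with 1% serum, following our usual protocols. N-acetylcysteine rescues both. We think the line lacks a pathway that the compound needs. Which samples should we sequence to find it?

Hold the sequencing until you know that the cells explain the difference. You changed medium along with cell type, and SH-SY5Y protection can be invisible in DMEM with 1% serum yet plain in Neurobasal. Rescue by N-acetylcysteine occurs either way and does not settle this.

Divide your differentiated cultures the day before challenge between DMEM and phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Find peroxide doses producing equal damage, probably lower in Neurobasal, and check your compound's toxicity in both. Then give a tight concentration series with peroxide for 24 hours, without pretreatment. Run 1 mM N-acetylcysteine and 5 µM carnosic acid, whose protection is sensitive to medium.

From WST-1 and LDH, each checked for cell-free interference, compute 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone) per medium. Report confidence intervals and test the compound-by-medium interaction.

If rescue appears, your missing-pathway premise falls away. It may not, since evidence for this effect is slim and some antioxidants protect primary neurons yet miss SH-SY5Y in either medium. If carnosic acid works and yours still fails, sequencing is better justified.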